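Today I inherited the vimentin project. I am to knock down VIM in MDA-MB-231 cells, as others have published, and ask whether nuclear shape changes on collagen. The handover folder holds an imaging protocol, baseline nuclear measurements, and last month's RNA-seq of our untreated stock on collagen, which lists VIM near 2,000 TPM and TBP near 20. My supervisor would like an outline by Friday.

Is there any reason to change the line? Copying a published model goes wrong when the cells hardly express the gene. There is then almost nothing to remove, and relative qPCR conceals this by calling the control one. If the papers were all I had, I would look up control samples from unrelated RNA-seq studies before ordering.

The folder already answers the question, though. VIM is about a hundred times above TBP, a modestly expressed housekeeping gene, in our own cells on the surface I will use. Public data would not alter that decision, so I am keeping MDA-MB-231.

I'll order two independent siRNAs and a non-targeting control today. A short time course with western blots will show when the protein has fallen enough for imaging. Then I'll measure nuclear area and circularity in three separate transfections, with the image labels hidden. If both siRNAs give the same change, I'll try to reverse it with siRNA-resistant vimentin. Friday's outline will have transfections starting as soon as the reagents arrive.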